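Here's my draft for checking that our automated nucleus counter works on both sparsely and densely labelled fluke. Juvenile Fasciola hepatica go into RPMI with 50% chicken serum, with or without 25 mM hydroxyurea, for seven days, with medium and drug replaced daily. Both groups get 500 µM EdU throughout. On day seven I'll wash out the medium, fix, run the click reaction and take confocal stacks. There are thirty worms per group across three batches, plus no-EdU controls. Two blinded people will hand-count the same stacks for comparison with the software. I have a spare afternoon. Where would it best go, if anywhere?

The software and the two people will count the same stacks, which removes many of the usual worries. Incomplete click penetration, signal loss with depth, or slowed growth from a week in 500 µM EdU would matter for measuring proliferation. Here they mainly shape the images on which the counts are compared. Likewise, hydroxyurea need not act cleanly or specifically, provided it leaves fewer labelled nuclei.

Daily replacement deals with the drug decaying in warm medium. Washing and fixation make interference with the click reaction unlikely, and there is no recovery incubation in which arrested cells could resume replication and fill in the sparse group. The no-EdU worms will show whether autofluorescence is being counted as nuclei.

At the dense end, a week of cumulative labelling in serum should produce touching nuclei, which is the challenge the counter needs. People might merge those nuclei too, but two blinded counts will give a sense of how ambiguous the stacks are, and the claim being tested is agreement with manual counting. Thirty worms per group over three batches should be enough to expose a substantial density-dependent error.

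The likeliest way I can see for the work to disappoint is that 25 mM hydroxyurea suppresses labelling so thoroughly that the sparse worms are blank. Agreement on zero would test only false positives. However, EdU is present from the start, while the block is taking hold, and any escape over seven days will add labelled nuclei, so complete absence is a risk I would not redesign around. An afternoon cannot preview a seven-day exposure, and the planned stacks will reveal the problem directly. If it did occur, a short EdU pulse in untreated worms would supply sparse images without invalidating any of the dense counts.

I don't see an extra check that would change how this experiment should begin. I would run the draft as written and keep the afternoon for something else.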